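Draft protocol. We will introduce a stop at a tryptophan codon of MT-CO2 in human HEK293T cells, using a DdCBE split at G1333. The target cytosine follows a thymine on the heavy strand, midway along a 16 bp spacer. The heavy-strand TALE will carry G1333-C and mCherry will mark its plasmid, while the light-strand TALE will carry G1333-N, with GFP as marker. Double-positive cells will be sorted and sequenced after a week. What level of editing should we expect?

Comments. The draft assigns two unequal pieces of one enzyme to two anchors, and they could equally go the other way round. An enzyme rebuilt between fixed anchors probably faces its substrate in a direction set by that assignment, so it can favour one side of a two-sided target.

Here the anchors are the TALEs and the sides are the DNA strands. In mouse cells, a central cytosine is edited better when G1333-C is on the TALE recognising the other strand. The draft has the reverse, so I suspect that editing will be disappointing and a good site may be dropped. The evidence comes from one mouse line, and can't supply a percentage for human cells. I suggest these changes.

1. Move G1333-C to the light-strand TALE, and G1333-N to the heavy-strand TALE.
2. Run the drafted pair alongside, and sequence both sorted populations after a week. The new pair should edit better if the rule carries over.
3. Sequence the whole mitochondrial genome, comparing mean off-target C-to-T frequency with that of untreated cells.
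4. If it is high, lower expression with a 3′ hammerhead ribozyme, T2A linkage of the monomers or both, and remeasure on-target and off-target editing.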